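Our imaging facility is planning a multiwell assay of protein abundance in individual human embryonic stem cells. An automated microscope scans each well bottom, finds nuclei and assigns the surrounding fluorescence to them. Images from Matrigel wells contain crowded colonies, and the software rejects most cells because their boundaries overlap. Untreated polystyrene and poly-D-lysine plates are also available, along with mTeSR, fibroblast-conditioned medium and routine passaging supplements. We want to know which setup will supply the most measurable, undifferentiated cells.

A cell yields a measurement only if it is attached, separate and undifferentiated. Thus:

Usable cells = N × A × S × U.

Here N is the number of living cells, A is the fraction attached, S is the fraction of those that are separate, and U is the fraction of those still undifferentiated. Any factor near zero ruins the yield.

1. **Raise S.** Rho activates ROCK, which inhibits myosin phosphatase and so sustains the myosin II activity that junctions need. Thin seeding alone leaves this pathway working. Y-27632 blocks it, but on Matrigel colonies survive 10 µM and loosen only at around 20 µM. On untreated polystyrene, 10 µM suffices.

2. **Preserve A.** Untreated plastic would seem to make A nearly zero, and it does in mTeSR or without inhibitor. With both conditioned medium and inhibitor, cells attach, by an unresolved mechanism. Poly-D-lysine permits attachment in mTeSR with inhibitor, but readier clustering reduces S.

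3. **Combine the requirements.** Choose untreated polystyrene, fibroblast-conditioned medium and uninterrupted 10 µM Y-27632.

4. **Limit N.** Crowding restores contacts, so seed about 10,000 cells/cm² after trypsin-EDTA dissociation. Scan on days 2–3 and passage every 3–4 days, ahead of the clusters expected by day 5.

5. **Check separation.** Stain for Oct3/4 and E-cadherin, and calculate the contact index as Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. Score about 50–100 cells in at least five areas, in three independent experiments. Adjust dose and density against colony controls. Total E-cadherin intensity is unsuitable because the protein can remain after junctions disappear.

6. **Check U.** Verify Oct3/4, Nanog, three-germ-layer potential and colony formation on Matrigel after inhibitor withdrawal.

Support comes from just one laboratory, so count attached and floating cells in a pilot plate before scaling up.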